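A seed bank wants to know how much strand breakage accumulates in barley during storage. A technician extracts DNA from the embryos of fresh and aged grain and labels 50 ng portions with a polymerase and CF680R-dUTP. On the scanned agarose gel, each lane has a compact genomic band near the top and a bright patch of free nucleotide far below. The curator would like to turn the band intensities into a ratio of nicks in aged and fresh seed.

Start with what emits light at the genomic position. A band holding m micrograms of DNA, with d units of incorporated dye per microgram, gives a true signal S = kmd, where k is intensity per unit of dye.

The nucleotide stock can also supply fluorescent impurities that migrate to the same place, however far away the free nucleotide runs. Calling their contribution B, the scanner reads

I = kmd + B.

For equal loads and equal background, a true ratio F therefore appears as

R = (FS + B) / (S + B),

where S now refers to fresh seed. Rearranging gives

R − 1 = (F − 1) × S / (S + B).

Thus background pulls the ratio toward one. When B equals S, half the excess over one disappears. Dye standards cannot help, because they only supply k, which cancels from the ratio. We need to bring B close to zero, and the procedure follows.

1. Repeat the labeling, adding controls that lack either polymerase or DNA but contain all the dye.
2. Before loading, spin every stopped reaction through a P30 gel-filtration column. Small molecules stay in the resin while DNA emerges. This step does most of the work.
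3. Compare controls with and without the column for each dye batch, since B has no established typical size. The DNA-free lane exposes comigrating material, and the polymerase-free lane also includes anything adhering to DNA. Repurify unless both are nearly empty after cleanup.
4. Determine m after purification, because recovery varies, and obtain k from an in-gel calibration.
5. With I₀ as the no-polymerase intensity, solve d = (I − I₀) / (km). Then F = d(aged) / d(fresh).
6. Verify a linear response by blending aged and fresh DNA at constant total mass.

One nick can receive several labels, so d remains a relative measure of breakage unless calibrated against DNA of known nick density.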